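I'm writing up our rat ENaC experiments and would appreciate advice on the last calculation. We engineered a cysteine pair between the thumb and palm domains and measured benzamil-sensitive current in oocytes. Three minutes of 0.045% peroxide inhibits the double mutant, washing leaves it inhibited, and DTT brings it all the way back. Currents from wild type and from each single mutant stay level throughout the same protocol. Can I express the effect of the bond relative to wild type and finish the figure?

A link between your two positions needs both cysteines, whereas oxidation of a lone thiol needs only one and so shows up in a single mutant. Where that side reaction inhibits the channel, the single mutant falls further than wild type in peroxide and stays down in DTT. Normalizing to wild type then overstates the bond's effect, and about 40 seconds of 1 µM copper sulfate may give a cleaner measurement.

Your single mutants hold steady, and your double mutant recovers completely. So yes, go ahead with the peroxide data. You have no need for another reagent.

Divide each oocyte's benzamil-sensitive current after peroxide by its starting value to obtain R. Average those ratios for each construct, then report 1 − R_double / R_wildtype with a confidence interval. Put all four constructs in the figure, and include a trace through washout and DTT so readers can see the grounds for assigning the change to a link. Label the result as inhibition of whole-cell current, since the effect on an individual channel also depends on what proportion were linked before and after treatment.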